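Living material enters an assay already shaped by how it was kept. A cancer cell line held for days in reduced serum can form almost no colonies in soft agar, although the agar supplies full serum. The reason is unknown.

Likewise, Acinetobacter grown with shaking makes thinner biofilms on glass than the same strain grown still, even from equal inocula. Signals that build up in still cultures probably prepare cells to attach. In both cases, a poor result originates before the assay begins.

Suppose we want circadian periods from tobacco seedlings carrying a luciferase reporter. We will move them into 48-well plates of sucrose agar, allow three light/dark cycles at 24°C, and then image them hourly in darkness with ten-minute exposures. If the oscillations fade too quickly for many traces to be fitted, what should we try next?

This plan also contains a preparatory stay whose influence could outlast it. The days in wells correspond to the low serum or the shaken flask, and fading rhythms to the sparse colonies or thin film. If that stay is responsible, we might discard a sound reporter line or wrongly decide that tobacco keeps time poorly.

In Arabidopsis on sucrose agar in 96-well plates, extra light/dark cycles increase later damping and fitting failures, and delay phase roughly an hour each. The cause is unknown, so for tobacco in larger wells this is only a suspicion. Test it with zero, one, two and three cycles in wells, recording all seedlings at the same age. Compare phase, damping and mean relative amplitude error, assigning unfitted seedlings the worst score, 1. If longer stays weaken rhythms, complete entrainment on growth plates and transfer every group just before the dusk when recording starts.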